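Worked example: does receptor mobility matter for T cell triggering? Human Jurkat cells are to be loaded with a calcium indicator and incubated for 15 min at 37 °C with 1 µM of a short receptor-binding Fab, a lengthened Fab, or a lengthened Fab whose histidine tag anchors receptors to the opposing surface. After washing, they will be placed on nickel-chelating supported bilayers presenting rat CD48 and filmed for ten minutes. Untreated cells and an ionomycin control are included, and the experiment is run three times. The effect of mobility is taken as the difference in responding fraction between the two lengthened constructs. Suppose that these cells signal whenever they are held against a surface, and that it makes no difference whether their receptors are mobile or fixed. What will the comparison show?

A supported bilayer is a slippery surface, and a cell is held against it only if something bridges the gap. Rat CD48 is meant to do this by binding CD2, but its partner is rat CD2. Jurkat cells carry human CD2, whose main ligand is CD58 and which does not bind rat CD48 usefully. Nothing in the protocol supplies the rat receptor.

Cells carrying the untagged lengthened Fab will therefore sink to the bilayer but remain loosely resting or drifting. The histidine-tagged Fab, however, binds free nickel sites, so thousands of labelled receptors can tether each cell. The tag changes whether the cell is held down, as well as how its receptors move.

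Since these cells signal whenever they are held, the tagged construct will give a substantially higher responding fraction, while the untagged one stays near background. The subtraction will appear to show that anchoring receptors promotes triggering, although mobility has no effect at all. Untreated and short-Fab cells will also be mostly quiet, ionomycin will confirm only that the cells can report calcium, and three runs will reproduce the same misleading difference.

To test mobility, give every group the same adhesion, using human CD58 on the bilayer or cells expressing a signalling-deficient rat CD2, and confirm comparable contacts by interference reflection microscopy. Under our supposition, both lengthened constructs would then trigger about equally, and the difference would vanish.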